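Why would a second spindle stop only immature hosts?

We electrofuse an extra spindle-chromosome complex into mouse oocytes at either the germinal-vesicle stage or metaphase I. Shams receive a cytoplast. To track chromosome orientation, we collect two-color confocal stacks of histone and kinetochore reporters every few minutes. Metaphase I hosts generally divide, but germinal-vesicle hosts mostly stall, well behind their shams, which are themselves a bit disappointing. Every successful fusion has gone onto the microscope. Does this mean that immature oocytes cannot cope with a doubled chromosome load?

You don't yet know that they stall when left in the incubator. An added complex may lower their tolerance of imaging, in which case the shams experience the same exposure with less injury. Some or all of your gap could arise that way. The extra labeled chromatin might attract more light damage, but that explanation is untested.

First, put a number on "disappointing" by comparing filmed shams with your routine maturation rate. A shortfall points to imaging or handling stress. Even excellent shams would not settle the question.

Second, and most importantly, hold back half of the transfers and half of the shams from every fusion day and never film them. They should get the same reporter injections, pulses, medium and culture time. Treat each host stage separately, since success at metaphase I says little about the sensitivity of younger hosts.

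Third, assess polar body extrusion in the four groups simultaneously. Follow with spreads, because oocytes can extrude a body without segregating their chromosomes.

Fourth, let D be the fraction of shams dividing minus the fraction of transfers dividing. The interaction is D(filmed) − D(unfilmed). Its standard error is close to the square root of the four p(1−p)/n terms added together, where p is a group's dividing fraction and n its size. Small groups leave this very uncertain, so accumulate fusion days and check that they tell the same story.

Fifth, interpret D(unfilmed), which is the part you can blame on the transfer itself. If it is near zero and its confidence interval excludes an important defect, describe the arrest as dependent on imaging. Unlit oocytes in the stage chamber will help locate the cause. Take fewer stacks or fix the chamber, then see whether division recovers.

Until then, avoid claiming an intrinsic block. Your orientation tracks remain useful, provided you note that the hosts reaching anaphase are a selected subset.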